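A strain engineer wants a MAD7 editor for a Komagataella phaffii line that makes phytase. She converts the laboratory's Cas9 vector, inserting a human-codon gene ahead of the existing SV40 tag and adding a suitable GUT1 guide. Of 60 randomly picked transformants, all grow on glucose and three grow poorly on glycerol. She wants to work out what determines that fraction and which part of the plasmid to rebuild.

The SV40 nuclear localization signal was chosen for Cas9. Disruption requires nuclear MAD7, whose abundance depends on production, influenced by coding sequence, and import, influenced by the signal. One fraction cannot separate these, and recoding alone can destroy editing and reduce transformant yield.

It follows that she should vary both. She should cross several human-codon genes with single C-terminal SV40 or host Set7 signals, fix the guide and promoter, and compare yields and disrupted fractions, scoring 40–70 colonies each. Set7 may give roughly tenfold more knockouts, but support is slim, so she should confirm at additional loci.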